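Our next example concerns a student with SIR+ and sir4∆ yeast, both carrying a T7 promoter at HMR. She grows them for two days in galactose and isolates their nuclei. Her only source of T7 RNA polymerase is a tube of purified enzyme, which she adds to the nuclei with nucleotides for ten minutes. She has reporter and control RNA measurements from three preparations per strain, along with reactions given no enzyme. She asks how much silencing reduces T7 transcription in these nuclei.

Take the ordinary ratio between the strains. For each preparation, normalize reporter to control and subtract the matching no-enzyme value. Then divide the sir4∆ mean by the SIR+ mean, and use the replicates to estimate the uncertainty.

Some of you will be uneasy about those two days in galactose. When would that matter? It matters when living cells carry a galactose-inducible T7 polymerase gene. The enzyme is then present for generations, silent chromatin gradually leaks, and a strong barrier looks feeble. With such strains, you grow in raffinose, add galactose, and sample over the first few hours.

But look at where her enzyme came from. It came out of a tube, after growth had ended. Her chromatin met it for ten minutes, whatever sugar the cells had eaten, so no T7 escape could have accumulated in the culture. She has no reason to regrow anything.

She should check, as always, that the SIR+ signal is measurable above background, giving a lower bound if it isn't. Then she can report fold repression for a ten-minute reaction in isolated nuclei.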